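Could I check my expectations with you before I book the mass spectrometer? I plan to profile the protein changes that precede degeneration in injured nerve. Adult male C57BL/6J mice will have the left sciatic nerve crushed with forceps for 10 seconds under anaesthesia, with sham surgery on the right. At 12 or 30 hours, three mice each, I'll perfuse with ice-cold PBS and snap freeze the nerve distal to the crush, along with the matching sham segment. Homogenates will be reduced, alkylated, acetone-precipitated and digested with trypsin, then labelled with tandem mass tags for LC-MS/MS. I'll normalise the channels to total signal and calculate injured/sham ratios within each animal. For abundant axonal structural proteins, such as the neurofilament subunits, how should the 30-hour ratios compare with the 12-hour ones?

Let's put both samples on the degeneration timeline. Severed axons in adult wild-type mouse sciatic nerve stay largely intact for roughly a day and a half, then fragment quickly as calpains dismantle the neurofilaments. Could we already be sampling that breakup? Thirty hours is near the edge, so a few fibres may have started, but a large drop needs widespread breakdown and loss of the products. Cleaved neurofilament that still precipitates yields most of the same tryptic peptides. If we trim away the crush itself, early destruction should contribute little.

Now let's ask what else differs between injured and sham. Pairing cancels animal differences and much of the surgical response, but only the crushed side gains substantial leaked plasma protein and inflammatory cells. Perfusion won't remove what has already left the vessels, and normalising to total signal makes those additions look like a loss of everything else. Still, added protein equal to 10% of the original would only bring a ratio to 0.91, and halving it would require doubling the total. That is implausible this early, in a segment dominated by myelin, collagen and axonal protein.

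So we should expect the 30-hour neurofilament ratios to be about the same as the 12-hour ones, both near 1, with perhaps a slight dip at 30 hours. The major fall comes later, so your times are reasonable to book. If a dip appears, we can check whether myelin proteins fall equally while albumin rises, which would point to dilution. Unchanged ratios would show preserved abundance, though they wouldn't exclude early cleavage.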